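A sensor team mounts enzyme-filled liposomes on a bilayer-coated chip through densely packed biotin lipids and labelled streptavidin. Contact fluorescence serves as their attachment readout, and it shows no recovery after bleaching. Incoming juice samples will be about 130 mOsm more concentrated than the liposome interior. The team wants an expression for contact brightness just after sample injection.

Model the streptavidin as conserved but displaced from small, dark peripheral blisters. Fixing it in place fails because bleaching probes only diffusion.

Expelled water lifts the membrane. A bond of stiffness k stretched by x stores kx²/2, so it slides forcefully toward narrower gaps. Fluorescence tracks bond density, and intact bonds keep their number. Hence I₀A₀ = I(A − B), where I₀ and A₀ are initial brightness and area, A is the expanded area and B is blister area. Between holes, brightness is therefore I = I₀A₀/(A − B).

Conservation is thinly tested, so confirm that total background-subtracted fluorescence holds steady.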